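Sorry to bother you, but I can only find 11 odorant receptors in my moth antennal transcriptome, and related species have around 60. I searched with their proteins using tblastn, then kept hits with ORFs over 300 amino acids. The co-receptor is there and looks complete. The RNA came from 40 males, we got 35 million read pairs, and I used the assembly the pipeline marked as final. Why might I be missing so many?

My best bet is that many of the receptors are assembled in pieces and your 300 amino acid cutoff is discarding them. Full-length ORs are only about 400 residues, and most are expressed far below Orco, so a complete co-receptor says little about the rest.

Rerun tblastn at an E-value of 1e-5 with no length filter, on both the final assembly and the earliest unfiltered one, and count distinct receptors. That helps separate the main causes:

1. If many short hits appear in the final assembly, the cutoff is responsible. Keep ORFs from about 100 residues, including those without start or stop codons, and confirm them by blastx against insect proteins. Align them to their closest full-length relatives so that you don't count pieces of one gene twice.

2. If the earlier assembly has many more, the pipeline removed them. Expression thresholds and read support filters often discard rare transcripts. Collect candidates from all intermediate assemblies and collapse them at about 98% protein identity.

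3. If both have few, your search may be too narrow or coverage too low. Check that you kept multiple hits per query, search the translations with HMMER and the Pfam 7tm_6 profile, and reuse your new receptors as queries. Then search the reads against the relatives' ORs with DIAMOND blastx in sensitive mode. Receptors with plenty of reads but no contig justify reassembling with Trinity or rnaSPAdes, while those with only a handful need more data.

If there is a genome for your species or a close relative, annotate ORs there with miniprot and use those models to order your fragments. RT-PCR and RACE can then complete the ones you care about.

Your depth should normally recover a few dozen, although pooling 40 males adds allelic variation that can break contigs. I wouldn't expect all 60, since some will be larval or female biased, so if you do sequence more, add female antennae.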